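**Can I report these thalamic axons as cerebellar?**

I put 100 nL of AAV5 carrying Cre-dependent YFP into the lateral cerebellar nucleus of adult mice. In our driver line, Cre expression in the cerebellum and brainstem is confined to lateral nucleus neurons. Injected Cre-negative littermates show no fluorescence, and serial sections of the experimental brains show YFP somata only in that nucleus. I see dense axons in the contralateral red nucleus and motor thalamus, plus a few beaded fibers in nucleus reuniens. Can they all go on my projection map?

Yes, map them all as lateral nucleus axons, and describe the reuniens fibers as sparse.

Reuniens labeling deserves suspicion when someone injects AAV1-Cre into the cerebellar nuclei of a reporter mouse. In that design, any infected neuron can become a source. Virus can get to the parabrachial nucleus, probably by way of the superior cerebellar peduncle, and parabrachial connections then pass for cerebellar ones.

Your Cre comes from the mouse, and its parabrachial neurons have none. Even if some vector reached them, it would stay switched off. The blank littermates and the location of your fluorescent somata support that reading, so the axons have just one labeled source.

Carry on with the standard analysis. Register the sections to an atlas, image at consistent settings, subtract background, and report fiber density by region and hemisphere for each mouse. Include a high-magnification view of the reuniens fibers. As with any axonal tracer, beading suggests terminals, but a claim about functional synapses would need physiological evidence.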